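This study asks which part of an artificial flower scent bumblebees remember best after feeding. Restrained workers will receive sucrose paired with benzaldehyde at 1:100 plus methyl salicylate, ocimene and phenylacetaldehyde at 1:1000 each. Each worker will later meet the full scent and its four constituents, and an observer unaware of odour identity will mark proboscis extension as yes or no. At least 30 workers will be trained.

The primary comparison will use all four constituents at 1:10,000, one tenth of the lowest training concentration. At training strength, even a poorly remembered constituent may elicit extension in most workers, concealing the ranking we seek.

Unrewarded tests will proceed through 1:10,000, 1:1000 and 1:100, in random order within each step. Briefly rewarded presentations of the full scent will separate them to limit extinction.

Because this dilution rule has only a small evidence base in honeybees, two checks will come first. Separate workers must learn and discriminate each constituent at the lowest step, so that failure to smell it is not read as failure to learn. A pilot must also show a usable response range. Uniformly high responding will prompt further dilution, and uniformly absent responding will prompt an intermediate step.

We will analyse workers that continue responding to the full scent and list exclusions. Cochran's Q will precede twelve McNemar comparisons with that scent, each judged at 0.05/12, or about 0.0042. All proportions will be reported, nonsignificance will not be taken as equal learning, and the ranking will apply to this scent only.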